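A ribosome biochemist might reasonably assume that the less a newborn protein picks up a bulky chemical tag, the more tightly it is tucked inside the ribosome. But tagging tops out at different levels for different chains, possibly because outside structure gets in the way. A stretched chain can pass for a compact one.

A yeast biologist might equally assume that cells which add little volume before committing to division are rushing. They may just be growing slowly for the usual time. In each case, the number blends the answer with another characteristic of the specimen.

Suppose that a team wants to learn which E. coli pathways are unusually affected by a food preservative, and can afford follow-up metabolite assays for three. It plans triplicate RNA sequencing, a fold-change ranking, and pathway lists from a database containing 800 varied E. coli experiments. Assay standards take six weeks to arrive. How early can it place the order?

The schedule rests on a league table whose entrants differ before the test begins. If those differences feed the score, they help to pick the winners. Like a chain's tagging limit or a cell's growth rate, each gene's everyday variability colours its reading. Volatile stress genes tend to lead, while a restrained metabolic pathway can make an extraordinary move unnoticed. The team could spend its budget on commonplace responses.

The order should wait until that variability, called transcriptional plasticity, has been taken out of the ranking. Before sequencing, use the database to calculate each gene's spread in log expression, allowing for its average level. When results arrive, fit response size against plasticity on logarithmic axes, separately for significant rises and falls, and rank with that trend removed. Evidence that this finds better pathways is still limited, so compare both rankings, then order standards for three, including a newly revealed candidate if one appears.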